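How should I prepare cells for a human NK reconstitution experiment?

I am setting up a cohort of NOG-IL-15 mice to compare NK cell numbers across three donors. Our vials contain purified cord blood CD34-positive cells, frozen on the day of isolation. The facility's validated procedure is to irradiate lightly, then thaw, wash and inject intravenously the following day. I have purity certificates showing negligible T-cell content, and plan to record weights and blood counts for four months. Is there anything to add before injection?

No, your facility's procedure fits this job.

There is an extra step worth knowing for a similar experiment. When mature NK cells are expanded on feeders with cytokines and transferred directly into irradiated IL-15 transgenic mice, they can cause donor-dependent weight loss within 24–48 hours. Washing them and leaving out all cytokines for the final two to four days can prevent that. It has not worked uniformly across labs, so anyone using it should check each donor against irradiation-only controls.

Your vials, however, hold uncultured CD34-positive progenitors. The NK cells will develop inside the mouse over weeks, and you are not delivering a dose of activated effectors. Holding progenitors for days without cytokines would risk their viability for no benefit. Proceed in the ordinary way:

1. Confirm that the validated radiation dose applies to this strain and your irradiator. NOG-IL-15 mice are sensitive to radiation whatever cells they receive.
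2. Record baseline weights and distribute mice among donors, balancing age, sex and cage so these do not masquerade as donor effects.
3. Irradiate on the facility's schedule.
4. Thaw each vial quickly at 37 °C, dilute it gradually in medium, and wash away the cryoprotectant.
5. Count live cells and promptly inject the facility's standard number, keeping it equal across donors.
6. Monitor weight and condition under your approved animal protocol. If there is an early dip, look first at irradiation, hydration and infection.
7. Begin blood sampling after several weeks and repeat it at fixed intervals. Stain for mouse CD45 and human CD45, CD3 and CD56, using counting beads to obtain absolute numbers.

Report CD3-negative, CD56-positive human cells both per microlitre and as a fraction of human CD45-positive cells. Having both lets you tell a donor that engrafts well overall from one that particularly favours NK development.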